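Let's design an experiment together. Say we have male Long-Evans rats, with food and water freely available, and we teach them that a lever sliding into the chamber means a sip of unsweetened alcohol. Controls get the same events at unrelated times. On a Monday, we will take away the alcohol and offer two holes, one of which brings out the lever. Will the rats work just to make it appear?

You'd like to have the answer by Monday evening, before extinction sets in. With a food cue, you commonly could. With this alcohol cue, Monday can look blank even though the lever is a reinforcer. The preference appears on only some later days, and only in sign-trackers, the animals that engaged the lever during training. Letting them briefly visit the holes on Sunday won't guarantee you a Monday result, either.

So identify your sign-trackers first, then test every day through Thursday. Give each rat 30 minutes from its first active poke. Its first three active pokes each buy 2.5 seconds of lever, and after that it takes two on average.

Subtract inactive from active pokes and compare the groups, using comparisons you chose beforehand and corrected for multiple testing. Because laboratories disagree in their findings, check your own timing: draw each group's daily scores with confidence intervals, and draw the sign-trackers separately.

And if Monday is flat? You put the rats back in on Tuesday, Wednesday and Thursday.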